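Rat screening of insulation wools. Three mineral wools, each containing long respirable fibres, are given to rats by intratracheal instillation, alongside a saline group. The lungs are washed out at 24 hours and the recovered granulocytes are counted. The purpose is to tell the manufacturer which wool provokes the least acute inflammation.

1. Add rats to every group for histology at 24 hours, without lavage. Congested regions may release few cells, so the worst wool can give a modest count.
2. Fix, section and stain every lobe, because lesions are patchy.
3. Score infiltrates, early granulomas and interstitial thickening blind, to limit bias.
4. Rank on scores and counts together, calling a wool mild only if both are low. Severe lesions with modest counts mean tied or unresolved.
5. Show both results uncorrected. Evidence for this undercount is thin and comes from mice.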